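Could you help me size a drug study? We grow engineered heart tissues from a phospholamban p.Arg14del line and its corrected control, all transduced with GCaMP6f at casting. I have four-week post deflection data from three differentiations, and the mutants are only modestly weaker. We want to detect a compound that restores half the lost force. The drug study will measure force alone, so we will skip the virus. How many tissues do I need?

First remeasure the deficit without GCaMP6f. The sensor binds Ca²⁺ for weeks, which can strengthen these mutants while slightly weakening controls. Your pilot may therefore describe partly treated disease. Sample size scales with the inverse square of the effect, so a gap that looks half its real size would roughly quadruple your estimate.

Split each line into untransduced, empty-vector and sensor arms, starting with eight tissues each. Match viral doses, age, pacing and bath Ca²⁺, and repeat across differentiations.

For each arm, calculate R = mean mutant force / mean control force. Compare empty vector with untransduced tissue for transduction effects, then calculate R(sensor) / R(empty vector). A value above one indicates masking. Evidence for this comes from one patient background, so you cannot borrow a correction factor.

Set your target effect, d, to half the absolute force gap in untransduced tissues, and take the standard deviation, s, from untransduced mutants. For 80% power at two-sided 5% significance, start with about 16s²/d² tissues per group, then allow for batch variation and losses.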